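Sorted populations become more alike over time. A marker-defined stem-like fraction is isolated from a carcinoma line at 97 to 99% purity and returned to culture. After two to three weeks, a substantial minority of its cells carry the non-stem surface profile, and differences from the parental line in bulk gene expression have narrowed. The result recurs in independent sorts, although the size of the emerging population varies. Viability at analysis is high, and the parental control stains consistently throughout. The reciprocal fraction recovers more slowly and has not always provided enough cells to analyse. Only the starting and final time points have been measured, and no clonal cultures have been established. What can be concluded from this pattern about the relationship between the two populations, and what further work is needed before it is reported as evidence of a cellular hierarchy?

The pattern shows that the enriched phenotype is unstable under these culture conditions, but it does not establish a hierarchy. One-way differentiation, reversible state switching and outgrowth of contaminants all fit. Switching is well documented in carcinoma lines, but a 2% contaminant needs only four extra doublings to reach about 25%. Slow recovery of the reciprocal fraction argues against outgrowth without excluding it, and the expression convergence may simply reflect the changing mixture.

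The following work would separate these explanations:

- Follow both fractions and mock-sorted parental cells twice weekly across three sorts, recording absolute counts as well as markers. Double-sort for purity and collect extra non-stem cells, since their behaviour is decisive.
- Spike labelled non-stem cells into the stem-like fraction at 1 to 3% to test whether contamination can explain the rise. This is the quickest discriminating experiment.
- Check dependence on the medium. In adherent transformed mammary cultures, serum-free mammosphere medium can let stem-like cells differentiate while sorted non-stem cells die, whereas supplemented medium with 10% serum can maintain both. This varies between labs and may not apply to your line, so compare both fractions in each medium.
- Grow dozens of index-sorted single-cell clones from each fraction, recording cloning efficiency. Use lineage barcoding if cloning is poor.
- Test self-renewal by serial sphere formation and, for tumour-initiation claims, limiting-dilution and serial transplantation.

A hierarchy is supported if individual stem-like cells self-renew and produce both populations while viable non-stem cells rarely do. Regeneration in both directions indicates plasticity. Until then, report that stem-like-enriched cultures regain phenotypic heterogeneity in the medium used.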